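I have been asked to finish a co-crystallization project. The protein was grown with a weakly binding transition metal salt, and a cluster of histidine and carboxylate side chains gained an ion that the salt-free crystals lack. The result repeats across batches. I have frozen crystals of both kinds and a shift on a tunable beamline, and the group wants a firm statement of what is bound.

Above all, I need anomalous data on both sides of the zinc edge, at 9.60 and 9.70 keV, from the same crystal I use for the added metal's edge. Nobody added zinc, but it can come from reagents, labware or protein, and it generally binds these ligands more tightly. The added metal could show a convincing jump while being the minority occupant. Repeat batches could simply repeat the mixture.

I will start the shift with emission spectra at about 12 keV from both kinds of crystal, then bracket any further metal's edge too, keeping the dose low. With common phases and resolution for all maps, I will calculate A = f″(S) × site peak / mean sulfur peak, using well-ordered sulfurs. Dividing the jump in A at each edge by that element's jump in f″ gives its rough occupancy.

If two edges show jumps, I will report a mixture. I will name one metal only if adequate data show no jump for the others, and otherwise call it provisional. I do not know how common stray zinc is, so these crystals must answer for themselves.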